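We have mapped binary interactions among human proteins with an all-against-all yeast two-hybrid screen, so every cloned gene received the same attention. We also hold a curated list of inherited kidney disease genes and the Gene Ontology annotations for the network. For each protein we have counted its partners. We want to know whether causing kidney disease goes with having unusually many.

A gene joins a disease list largely through the processes it serves, and those processes also shape its partner count. Write expected degree roughly as a + Σₜ bₜxₜ + δy, where xₜ marks process t and y marks disease. For a disease set D and controls S, each of size N, the expected difference in mean degree is

δ + Σₜ bₜ(Dₜ − Sₜ)/N,

where Dₜ and Sₜ count genes carrying t. The sum reflects biology, so even-handed screening leaves it intact. It vanishes when all counts agree, which suggests minimising Σₜ(Dₜ − Sₜ)².

Use several dozen broad process terms, omitting electronic and interaction-derived annotations. Each gene carries several terms, so filling one quota disturbs others. Instead, draw N annotated non-disease network genes and propose random single swaps with that pool, keeping only those that lower the distance. Stop at zero or after 100,000 proposals, checking for a plateau. Restart to obtain 1,000 sets.

Compare degree quartiles against these and unmatched sets. A gap that survives matching goes beyond annotated function, without proving causation.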